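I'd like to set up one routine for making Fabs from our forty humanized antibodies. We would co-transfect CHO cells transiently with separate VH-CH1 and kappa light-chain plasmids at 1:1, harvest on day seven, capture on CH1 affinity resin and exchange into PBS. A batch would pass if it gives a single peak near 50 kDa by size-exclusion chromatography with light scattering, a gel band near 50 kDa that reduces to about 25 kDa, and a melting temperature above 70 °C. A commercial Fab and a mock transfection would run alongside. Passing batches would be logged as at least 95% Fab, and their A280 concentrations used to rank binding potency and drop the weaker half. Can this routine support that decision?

The ranking depends on A280 measuring correctly paired Fab in every batch. The purified protein must therefore be largely free of host protein, unaggregated, folded, and made of one heavy fragment and one light chain. The mock transfection and gel address host protein, light scattering addresses aggregation, and the melt addresses folding. Differences in extinction coefficient can be calculated from sequence. That leaves chain pairing, which a 1:1 plasmid ratio does not guarantee.

The familiar impurity is light-chain dimer, but it has no CH1 and should wash through this resin. Capture, however, establishes only that a molecule contains the heavy fragment. The presence of its light chain is inferred from the expectation that cells retain unpaired CH1 in the endoplasmic reticulum. That retention can be leaky, and escape may depend on the VH sequence and on how well the light chain expresses. Across forty different antibodies, some could secrete VH-CH1 homodimers, and the resin cannot be relied on to reject them.

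Would the release tests notice? Such a dimer would weigh about 50 kDa and probably coelute with Fab. If disulfide-linked, it would also run near 50 kDa and reduce to about 25 kDa, where the two proper chains often overlap anyway. It might melt lower, but its stability is unknown, and a mixture could still show a main transition above 70 °C. The commercial Fab shows only that real Fab passes, while the mock cannot produce this impurity at all.

The gap matters because a heavy-fragment dimer would contribute to A280 while probably binding little or no antigen. A batch that was half dimer would look about twofold weaker than it is, and a batch that was mostly dimer could look inactive. Since the error would vary between antibodies, good binders could be discarded for poor pairing.

As written, the routine supports neither the 95% label nor the cut. I would keep the production scheme and add non-reduced intact LC-MS for each batch, checking for the predicted heterodimer mass against both homodimer masses. Because ion intensities are only semiquantitative, any batch with clear homodimer signal should be repurified on kappa affinity resin and have its concentration remeasured before it is ranked.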